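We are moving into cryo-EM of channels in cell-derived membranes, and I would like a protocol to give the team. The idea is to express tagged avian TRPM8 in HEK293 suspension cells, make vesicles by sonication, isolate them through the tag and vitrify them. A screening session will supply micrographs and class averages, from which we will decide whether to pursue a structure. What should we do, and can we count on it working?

A quick screen of the affinity eluate could persuade you to abandon a workable project. These vesicles give poor signal-to-noise after capture alone, whereas adding size exclusion greatly improves their contrast and distribution. Build it into the first attempt.

Give your team these steps, all performed cold.

1. Sonicate the cells from about one litre of culture. Clear and filter the lysate, pass it over Q-Sepharose and save the flowthrough.
2. Bind the vesicles to anti-GFP resin in the presence of 0.5 mM fluorinated fos-choline 8, assuming GFP is your tag. Wash, then release them with protease.
3. Reduce the eluate to 0.5 ml using a 100 kDa regenerated-cellulose centrifugal filter.
4. Centrifuge for 2 minutes at 10,000g and 4 °C.
5. Apply the supernatant to a Superose 6 Increase 10/300 equilibrated with elution buffer.
6. Collect the void peak, normally at 8.5–9 ml. Tell everyone beforehand that this is the fraction to save.
7. Take the pool down to about 30 µl in a 0.5 ml, 100 kDa filter, hold it on ice and make grids at once.

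Can you count on it? For avian TRPM8 in this type of vesicle, the improvement in the images is established, and you should expect it. A structure is not guaranteed. Expression, vesicle size, concentration and ice thickness still matter, and a column will not hold a flexible domain still. Why the step helps is unresolved, with lower background and better ice both being possibilities.

Do not assume the same gain for other targets. The complete procedure also yields human TRPM8 structures, but the column's contribution there is unproven. If you change systems, run half of one spun eluate over the column, bring both halves to equal volume, and compare at least two identically frozen grids of each at matched defocus. For the present project, use all seven steps before judging feasibility.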